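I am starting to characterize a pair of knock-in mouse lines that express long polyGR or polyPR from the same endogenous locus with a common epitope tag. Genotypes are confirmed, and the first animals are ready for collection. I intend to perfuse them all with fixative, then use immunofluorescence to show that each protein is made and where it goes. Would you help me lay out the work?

A section can contain long, endogenously expressed polyPR and still look wild type with both tag and PR antibodies, even while matched polyGR stains clearly. Reserve unfixed tissue before you perfuse everything.

First, quantify RNA by RT-qPCR, pairing an upstream exon-junction primer with a tag primer to exclude the repeat and the wild-type allele. Use 2^(−ΔΔCt), referenced to a housekeeping gene and one line.

Second, establish protein expression. Sonicate tissue homogenized in RIPA plus 2% SDS, clear it for 20 minutes at 13,000g at room temperature, and run the supernatant in a sensitive sandwich immunoassay for each repeat. Include wild type and the other line. Comparing GR and PR amounts requires calibration.

Third, test both stains on a small scale, with polyGR tissue controlling the tag antibody and, preferably, known aggregates controlling anti-PR. Measure localization only above wild-type background.

If only the sections are negative, describe polyPR as expressed but unlocalized and continue phenotyping. If lysate is negative too, examine assay sensitivity and repeat integrity. Evidence is limited and the cause unsettled, so your pilot matters.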